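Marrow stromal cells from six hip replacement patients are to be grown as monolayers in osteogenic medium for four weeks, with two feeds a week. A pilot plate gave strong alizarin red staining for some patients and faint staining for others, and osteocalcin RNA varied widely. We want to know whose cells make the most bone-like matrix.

The usual medium contains 10 mM β-glycerophosphate, which fixes the precursor dose but leaves free phosphate uncontrolled. Consider how each reading arises. Between feeds,

free phosphate = basal phosphate + phosphate released − phosphate deposited or consumed.

Release depends largely on alkaline phosphatase, which varies with donor and culture age, and each feed resets the total. Phosphate itself shifts osteocalcin, so patient differences become entangled with dose differences.

To remove the release term, omit β-glycerophosphate and supply phosphate directly. Mix 0.3 M dibasic and monobasic sodium phosphate about 4:1 to pH 7.4, filter-sterilize, and dilute 1:100 into DMEM-based induction medium. This adds 3 mM, giving about 4 mM total. With 2 mM calcium, the product is 8 mM², above the roughly 5.5 mM² that permits deposition but well below 20 mM², where spontaneous precipitation is likely.

Precipitate stains too, so measure calcium and phosphate colorimetrically in acid extracts. A molar ratio well below bone's 1.63 suggests nonspecific deposits. Results differ between laboratories, so assay spent medium to confirm that your exposure is steady.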